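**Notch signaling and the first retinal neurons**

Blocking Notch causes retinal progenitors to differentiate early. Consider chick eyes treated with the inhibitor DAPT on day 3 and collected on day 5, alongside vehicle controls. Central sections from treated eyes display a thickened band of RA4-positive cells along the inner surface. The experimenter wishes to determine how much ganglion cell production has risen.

Count cells that express Islet1 but neither Prox1 nor choline acetyltransferase, using sections matched for stage and location. The Prox1 exclusion removes horizontal cells. The second exclusion removes cholinergic amacrine cells, which share the Islet1-positive, Prox1-negative profile. These normally become detectable on day 6, but a treatment that hastens differentiation may bring them forward.

The RA4 band cannot answer the question, because all neuronal lineages in this retina pass through an RA4-positive phase, and amacrine and horizontal precursors also migrate inward. Extra neurogenesis alone could thicken it without favoring ganglion fate.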